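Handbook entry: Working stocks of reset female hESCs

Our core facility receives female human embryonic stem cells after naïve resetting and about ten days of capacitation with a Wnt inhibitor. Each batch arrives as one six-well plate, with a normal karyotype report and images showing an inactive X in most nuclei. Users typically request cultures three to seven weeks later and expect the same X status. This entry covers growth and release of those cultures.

1. **Bank cells, RNA and fixed coverslips on arrival.** These provide a fallback and a baseline.
2. **Grow the batch in E8, using Geltrex, 5% oxygen and daily feeds.** Medium is the key decision. XAF (XAV939, Activin A and FGF2) prolongs Wnt inhibition but fails to protect silencing. XIST can vanish there in about seven weeks while persisting in E8.
3. **Run XIST qPCR every few passages.** A decline from baseline warns of erosion, which karyotyping misses. Bulk XACT is unsuitable because it can fall as erosion advances.
4. **Image XIST, XACT and H3K27me3 together on arrival, at three weeks and before release.** Overlapping XIST and H3K27me3 domains identify an inactive X. Record erosion when both are missing and XACT is biallelic. Never fail a batch on XACT alone, since a recently inactivated X may retain it.
5. **Release early, and rethaw if erosion keeps climbing.** E8 neither prevents erosion indefinitely nor reverses it.
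6. **Compare media on one split batch for each new line.** Support for E8 is limited to one line with little replication.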